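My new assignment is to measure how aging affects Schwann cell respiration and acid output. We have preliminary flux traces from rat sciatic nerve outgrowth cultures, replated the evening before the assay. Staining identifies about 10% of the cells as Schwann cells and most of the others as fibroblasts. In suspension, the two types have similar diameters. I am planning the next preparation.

A rare cell type can dominate metabolic rates when its cells are far larger than the rest. That probably explains why overnight adult rat dorsal root ganglion cultures can give mostly neuronal signals without purification, which one checks by washing neurons out of sister wells.

My Schwann cells have no such size advantage, so I must expect the fibroblast majority to contribute substantially. I will enrich the Schwann cells as usual, confirm comparable purity across ages, and normalize rates to cell counts. The preliminary traces remain mixed-culture results.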